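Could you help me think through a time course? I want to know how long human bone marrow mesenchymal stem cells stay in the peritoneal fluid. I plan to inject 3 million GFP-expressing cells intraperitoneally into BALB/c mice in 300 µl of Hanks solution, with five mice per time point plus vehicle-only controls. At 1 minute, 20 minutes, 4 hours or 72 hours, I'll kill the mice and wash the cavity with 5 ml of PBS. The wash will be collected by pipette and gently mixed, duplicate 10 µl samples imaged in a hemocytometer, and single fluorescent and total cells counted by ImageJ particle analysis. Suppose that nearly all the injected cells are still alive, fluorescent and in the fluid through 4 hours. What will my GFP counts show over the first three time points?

Particle analysis counts separate fluorescent objects within chosen size and shape limits. Three million dispersed cells in about 5.3 ml would give roughly 570 per µl, or 57 per large hemocytometer square. Host autofluorescence should be small beside that and is covered by the vehicle controls.

The larger difficulty is that these cells are adhesive. They arrive at ten million per ml, with no surface to spread on, among macrophages and clotting proteins that rapidly gather foreign material into aggregates. Clumping is likely within tens of minutes, and gentle mixing in PBS will not reverse it. A clump of a hundred living cells counts as one object or is rejected, while larger clumps settle or never enter the chamber. The result looks just like departure from the fluid.

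The counts will therefore probably be highest at 1 minute, substantially lower by 20 minutes and a small fraction of the starting value by 4 hours, even though the cells remain. This curve would measure loss of single cells. To measure residence, inspect the whole wash for fluorescent aggregates, then pellet all of it and quantify human-specific Alu DNA against known cell numbers, assaying omentum and mesentery separately.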